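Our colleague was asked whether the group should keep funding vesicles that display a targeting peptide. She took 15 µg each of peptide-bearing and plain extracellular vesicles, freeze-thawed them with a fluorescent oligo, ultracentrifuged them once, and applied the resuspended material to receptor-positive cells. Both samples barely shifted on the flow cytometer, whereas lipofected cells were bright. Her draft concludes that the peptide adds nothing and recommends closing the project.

Repeat the comparison with the complete loading mixtures added directly to the cells. One ultracentrifugation can strip a 15 µg prep of almost all its oligo signal, most likely through vesicle loss. Two depleted samples would look alike whatever the peptide does, and bright lipofected cells say nothing about vesicle recovery.

She should load each type with 1 nmol of oligo in 20 µL, skip all cleanup, and treat about 100,000 cells in 250 µL total with vesicle-depleted serum. A vesicle-free arm must get the same buffer and the full 1 nmol, putting all three arms at 4 µM. She should retain untreated and lipofection controls, wash the cells at 4 hours, and subtract the vesicle-free fluorescence from each vesicle reading. Those two differences, together with the percentages of positive cells, should inform the funding decision. If both are slight, she should titrate the vesicles.

How much her own spin lost is unknown. Capturing samples on latex beads before and after spinning, with a vesicle-marker stain, would help distinguish missing vesicles from escaped cargo.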